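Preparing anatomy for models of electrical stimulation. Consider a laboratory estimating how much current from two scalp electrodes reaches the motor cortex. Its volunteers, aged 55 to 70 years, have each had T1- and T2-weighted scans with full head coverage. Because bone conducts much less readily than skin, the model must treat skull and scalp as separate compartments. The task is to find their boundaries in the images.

The conventional approach is to supply both images to FSL Betsurf, and its weakness is the assumption that a second contrast always helps. That assumption can fail for the outer scalp of newborn infants. In those heads, including T2 can markedly enlarge the errors, perhaps because the skin edge is indistinct on that image. Automatic thresholding of T1 is then the better first choice, with T1-only Betsurf as a check.

These volunteers, however, are adults. Betsurf was designed around adult anatomy, and the neonatal difficulty gives no grounds for discarding their T2 scans. The model also requires the inner skull, where T2 supplies useful information. Bone and cerebrospinal fluid both look dark on T1, whereas the fluid is bright on T2.

The laboratory should therefore proceed conventionally. It registers T2 to T1, obtains the initial brain surface, and runs Betsurf with both contrasts. After confirming that the inner skull, outer skull and scalp follow the anatomy without crossing, it assigns conductivities and calculates the current flow.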